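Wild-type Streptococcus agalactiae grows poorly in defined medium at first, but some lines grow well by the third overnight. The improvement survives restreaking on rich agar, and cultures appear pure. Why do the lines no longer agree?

Most likely, some lines have acquired mutations, and the first suspect is fabT, which encodes the repressor of fatty acid synthesis. Defined medium can enrich these mutants within one to three overnights, and lines diverge as different variants arise at different times. Surviving a restreak argues against temporary adaptation or nutrient carryover.

- Sanger sequence fabT from whole cultures and the ancestor, since not every strain or recipe may select it. Look for substitutions, frameshifts and mixed peaks. Variants below about 20% can be missed.
- Confirm the improved lines by MALDI-TOF or group B latex, since an enterococcal contaminant can look convincingly pure.
- Compare three colonies from each line with the original stock, using identical rich precultures, two washes and a starting OD600 of 0.02. Immediate good growth supports a heritable change.
- Passage about ten original colonies separately. Improvement at varying times suggests new mutations, whereas some growing well immediately suggests a mixed stock.

Freeze the lines and their ancestor now. If fabT is unchanged, sequence the genomes of the ancestor and several independent improved clones, looking for repeatedly affected genes and copy number changes.

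To prevent a recurrence, start each experiment from the freezer, preculture in Todd Hewitt and wash into defined medium only for the assay. Check fabT in endpoint cultures, and treat improved lines as separate strains. Then address the poor growth by checking pH and testing fresh cysteine, fresh vitamins and 5% CO2 individually. If none helps, rescue by 0.1% casamino acids points to an amino acid limitation, while rescue only by yeast extract suggests vitamins, bases or peptides.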